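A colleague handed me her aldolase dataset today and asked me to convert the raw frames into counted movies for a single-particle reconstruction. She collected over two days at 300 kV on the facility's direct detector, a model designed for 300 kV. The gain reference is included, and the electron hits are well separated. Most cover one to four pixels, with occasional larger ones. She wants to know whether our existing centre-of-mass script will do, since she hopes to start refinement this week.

I'll use the existing script and place the electrons at their intensity-weighted centroids.

I would hesitate if a sensor like this had been run at 120 to 200 kV. Large events become more common as the voltage falls, reaching roughly a quarter of the total at the bottom of that range. Their faint outer charge, probably backscatter, displaces the centroid, and it then pays to divide each large event's count equally among its pixels. Her data were taken at 300 kV, however, which is what the sensor was made for. Large events are a small minority, just as the frames show, and special handling would buy very little. Spreading every event would actually hurt, because it would blur electrons that are already well located.

That leaves the ordinary job.

1. I'll apply the gain reference and mask known defective pixels.
2. I'll set a threshold above the readout noise and inspect a few frames to confirm that hits stay separate throughout the session.
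3. I'll join touching pixels above threshold into single events.
4. For each event, I'll compute x = Σ(I × pixel x)/ΣI and the same for y, where I is the pixel intensity.
5. I'll record one count at that sub-pixel position, regardless of how much charge the electron deposited.
6. I'll sum the counted frames into dose fractions and write the movies with the correct pixel size and exposure.
7. I'll run motion correction and contrast transfer function estimation on a few movies, looking for clear Thon rings and no fixed detector pattern, before converting the rest.

She can then pick, classify and refine as usual, judging resolution by the Fourier shell correlation between independent half-maps. Nothing here calls for new counting code or a change to her schedule.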